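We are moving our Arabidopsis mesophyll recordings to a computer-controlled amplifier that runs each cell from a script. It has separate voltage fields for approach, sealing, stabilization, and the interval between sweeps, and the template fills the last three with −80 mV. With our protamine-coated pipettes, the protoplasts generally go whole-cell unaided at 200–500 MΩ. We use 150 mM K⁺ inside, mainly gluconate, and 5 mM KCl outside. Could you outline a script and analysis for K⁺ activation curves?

The standard script parks the cell near the K⁺ equilibrium potential while the seal tightens, but your cells are already open by then. In that condition, a continuous −80 mV often drives an ever larger inward current that finishes the cell, whichever amplifier supplies it.

1. **Enter 0 mV in all four fields.** This matters more than anything below. Disable any automatic switch to a negative voltage on sealing or break-in, and check that the command stays at zero when protocols change.
2. Make the script pause until the holding current has dropped and flattened. Ten minutes is usually enough. Have it flag inward current that is growing.
3. Add small test steps for access and input resistance. Do not accept cells on low holding current alone, because poor seals also look quiet at this voltage.
4. Turn off P/N leak subtraction. Much of the AKT2-like conductance remains open at your new hold and would be subtracted too.
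5. Program fifteen one-second steps, descending from +120 to −160 mV by 20 mV. The positive ones close the channels, and the negative ones are short enough to be tolerated. Append a 30 ms ramp from +70 to −70 mV to each, followed by 20–30 seconds at 0 mV.
6. Offline, apply the junction correction for your solutions. A nominal zero may really be about −23 mV.
7. Verify that each ramp gives a straight current–voltage line, and divide its slope by membrane area to obtain G. For every cell, fit G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]) against corrected step voltage. This yields background G_b, plateau G_max, gating charge z, and midpoint V½.
8. Read the reversal potential where the ramps meet, then repeat in higher bath K⁺ and look for a positive shift. An initial value around −30 mV implies that K⁺ is not the only carrier.

Only one laboratory's experience backs this hold, and no safe negative limit is known. If you ever need a lower voltage, compare drift and survival in a few cells before changing the template.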